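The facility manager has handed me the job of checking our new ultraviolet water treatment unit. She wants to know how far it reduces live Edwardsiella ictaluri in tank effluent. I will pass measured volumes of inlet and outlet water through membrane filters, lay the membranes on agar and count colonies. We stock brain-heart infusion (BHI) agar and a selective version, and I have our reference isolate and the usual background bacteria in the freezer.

A membrane count depends on cells growing alone, just as a spot count does. That worries me, because E. ictaluri can produce patches rather than single colonies on regular BHI agar. Peroxide in the medium is the likely reason, with only crowded cells managing to detoxify it. My sparse outlet filters could stay blank and flatter the unit. Catalase restores isolated colonies, so it belongs under every membrane.

I will autoclave the agar, hold it at 45–50 °C to spare the enzyme, and add fresh, filter-sterilized bovine liver catalase to 100 U/mL. A litre takes 100,000 units, or 50 mg of a 2,000 U/mg powder. Then I will stir gently, pour straight away and keep the plates refrigerated away from light.

Next comes a pilot, because the advice traces to one strain and nobody has established the best dose or the mechanism for it. I will filter tenfold dilutions of our isolate and grow them with and without catalase. Counts should track the dilutions. If both sets show matching numbers of distinct colonies, I can skip the enzyme for that material, though I would check treated water too. If catalase plates jump from patchy to empty, I will see whether the stock fizzes in hydrogen peroxide and pour again.

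I also need to plate the background organisms individually. E. ictaluri may stand out by its yellowish colonies, but lookalikes or overgrowth would force me to use selective agar. That would contain catalase as well, and I would measure its recovery against nonselective catalase plates. Plain BHI is no yardstick when it may be failing too.

For the real run, I will take at least three samples from each side and use one agar batch. Plates go at 30 °C, with readings after a night and at 48 hours to find when numbers level off. Counting only separate colonies, I get CFU/mL from the mean per membrane times any dilution factor, divided by the millilitres filtered.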